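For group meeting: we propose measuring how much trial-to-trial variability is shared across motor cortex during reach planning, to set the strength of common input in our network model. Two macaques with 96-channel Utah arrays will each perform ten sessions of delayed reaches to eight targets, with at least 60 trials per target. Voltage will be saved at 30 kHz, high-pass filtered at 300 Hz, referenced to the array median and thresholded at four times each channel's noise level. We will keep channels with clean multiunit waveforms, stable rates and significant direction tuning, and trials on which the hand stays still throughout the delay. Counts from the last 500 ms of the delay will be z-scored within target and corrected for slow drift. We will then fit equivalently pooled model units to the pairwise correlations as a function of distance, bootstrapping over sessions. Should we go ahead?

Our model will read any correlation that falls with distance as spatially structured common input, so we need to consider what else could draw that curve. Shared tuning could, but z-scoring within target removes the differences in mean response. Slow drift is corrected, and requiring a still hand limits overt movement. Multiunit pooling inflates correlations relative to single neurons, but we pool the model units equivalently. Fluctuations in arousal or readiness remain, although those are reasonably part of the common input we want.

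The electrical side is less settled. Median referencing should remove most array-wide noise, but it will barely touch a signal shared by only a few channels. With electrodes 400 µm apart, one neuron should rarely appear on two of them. Could two channels cross threshold together without sharing a neuron? They could if background voltage common to their part of the array survives the median and pushes both over at once. That background would probably weaken with distance, mimicking our curve, and channels dominated by real spikes would still look clean and tuned. With Poisson-like counts, shared artifacts making up a tenth of events would turn a correlation of 0.10 into about 0.19. We cannot tell the actual contamination without measuring it.

We should record as planned, but before fitting compare each pair's coincidences within ±0.5 ms with chance, about 3% at 30 spikes/s. A widespread excess would suggest shared background that dropping a few channels cannot cure. In that case we will whiten the saved voltage across channels, using covariance from spike-free stretches, and detect spikes again. We will fit once the excess has largely gone, comparing results at matched rates because losing spikes also lowers correlations.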